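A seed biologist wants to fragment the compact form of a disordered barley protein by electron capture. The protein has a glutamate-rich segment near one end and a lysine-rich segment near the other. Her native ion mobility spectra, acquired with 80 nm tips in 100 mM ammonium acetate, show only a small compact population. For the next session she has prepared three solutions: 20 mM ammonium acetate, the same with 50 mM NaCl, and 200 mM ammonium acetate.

**Which solution should supply the most compact ions?**

The plain 20 mM solution should. Summing over all ions with I = ½Σcᵢzᵢ², where c is concentration and z is charge, gives ionic strengths of 20, 70 and 200 mM. Volatile ions count because they are present until spraying. More ions weaken the attraction between the two segments, so the protein opens and acquires more charge.

**Would sodium attachment make the second solution a better choice?**

Probably not. Although salt can make folded proteins look smaller, any tightening by adducts here is minor beside the expansion that has already happened in solution.

**How can she tell whether the prediction holds?**

She should test it, since it derives from a single protein, and metal binding or like-charge repulsion could reverse it. Using matched tips and gentle settings, she scales every charge state's cross section distribution to unit area, weights it by its intensity share, and adds them. She then compares compact fractions across replicates and selects a strong, low-charge ion with compact mobility.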